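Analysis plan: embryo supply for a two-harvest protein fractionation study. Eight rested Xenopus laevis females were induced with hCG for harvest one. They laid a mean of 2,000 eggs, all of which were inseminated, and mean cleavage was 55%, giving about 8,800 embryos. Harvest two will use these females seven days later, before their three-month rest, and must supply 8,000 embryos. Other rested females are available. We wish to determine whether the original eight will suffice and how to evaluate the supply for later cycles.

The natural first forecast would trim the egg count for depleted ovaries and hold cleavage at 55%. We will not use it. Oocytes of all stages are present in the ovary, and a clutch laid a week later is typically just as large. Any loss is more likely to come from eggs that fail to cleave.

**Inputs.** For each female, we will tabulate the first egg count, N, and the cleavage proportion, p, from about 200 eggs.

**Primary forecast.** Expected embryos per re-induced female will be N × 0.65 × p. At the group means, this is 2,000 × 0.65 × 0.55 = 715, or about 5,700 from eight females. We therefore plan for a deficit of roughly 2,300.

**Resources.** Meeting the target from re-induced females alone would take 8,000 / (0.65 × 0.55), or about 22,400 eggs, against an expected 16,000. Extra dishes cannot help, because every egg is already used. We will keep the dishes per female unchanged and add three rested females, each expected to give about 1,100 embryos.

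**Collection.** Clutches will remain separate, since both size and cleavage vary greatly and some may fail. We will score cleavage early and inseminate any later-laid eggs promptly.

**Sensitivity.** The reduction in cleavage is less certain than the maintenance of yield. We will also calculate with a milder factor of 0.8, which gives about 7,000 embryos from the original eight and still requires extra females.

**Calibration.** After several cycles, mean second-harvest cleavage divided by mean first-harvest cleavage in the re-induced females will replace 0.65. The added rested females will share the same sperm and day, helping us separate an effect of re-induction from a generally poor session.

**Welfare and scope.** The schedule requires ethical approval, as repeat ovulation causes a larger temporary rise in corticosterone. The forecast assumes young, well-fed adults and will not be extended to continuous weekly or lifelong use.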